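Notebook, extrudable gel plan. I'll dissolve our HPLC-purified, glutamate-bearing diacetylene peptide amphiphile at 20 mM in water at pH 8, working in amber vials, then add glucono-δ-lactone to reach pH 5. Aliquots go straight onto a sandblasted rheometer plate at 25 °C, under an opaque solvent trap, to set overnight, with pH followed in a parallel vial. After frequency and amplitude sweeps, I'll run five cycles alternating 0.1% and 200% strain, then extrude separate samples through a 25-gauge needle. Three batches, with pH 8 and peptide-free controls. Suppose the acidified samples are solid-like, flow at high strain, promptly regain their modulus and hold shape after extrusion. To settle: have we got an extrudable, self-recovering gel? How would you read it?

The claim at stake is mechanical: the material must be solid-like at rest, flow when forced and become solid-like again afterwards. The useful question is whether something else could produce all those observations together.

Wall slip can imitate yielding and prompt recovery, because an intact gel may slide at high strain and grip again at low strain. The sandblasted plate and setting the gel in place make this less likely. Fracture at 200% strain remains possible, but repeated modulus recovery, together with shape retention after passage through a narrow needle, would be difficult to explain by a measurement artefact alone.

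Diacetylenes can polymerise when packed into fibres, especially under ultraviolet light, which could change the stiffness. Amber vials and an opaque trap limit that exposure. Any slight polymerisation would also affect the explanation of the behaviour more than the observation that the material extrudes and recovers. No claim about purely noncovalent assembly is needed here.

Continued gelation could masquerade as recovery, since glucono-δ-lactone lowers pH gradually. However, the samples set overnight with pH tracked alongside, and slow residual stiffening would not explain prompt rebounds over five cycles. Drying could create a misleading elastic skin, but the solvent trap limits this, and the pH 8 samples provide a comparison containing the same amphiphile. The peptide-free control tests whether the acidifier contributes any apparent structure itself. Protonation of glutamate, which reduces repulsion between the assemblies, offers a plausible reason for gelation at pH 5.

None of these alternatives accounts well for the combined evidence. Provided the controls remain fluid and the three batches agree, the results can be read with good confidence as showing an extrudable, self-recovering gel at 20 mM, pH 5 and 25 °C. The risk of that reading being wrong is low, so go ahead as planned.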